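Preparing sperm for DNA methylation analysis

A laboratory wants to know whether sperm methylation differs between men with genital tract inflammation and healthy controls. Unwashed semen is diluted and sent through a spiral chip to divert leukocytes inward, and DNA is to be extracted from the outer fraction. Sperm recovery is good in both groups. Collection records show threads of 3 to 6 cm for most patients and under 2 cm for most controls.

A fraction rich in sperm can still contain most of the original leukocytes. In viscous, unwashed semen, leukocyte-sized particles can shift to the outer outlet even after 50-fold dilution, with no change in sperm focusing. Leukocytes have their own methylation patterns and twice the nuclear DNA of sperm. Because the patients have the more viscous samples, failed separation could masquerade as a disease signature.

The remedy is to recirculate before extracting. The first one or two passes chiefly condition the fluid, probably by breaking up or discarding gel-like material at the inner wall. Only then does removal become efficient.

1. Classify each liquefied specimen by thread length. Up to 2 cm is low viscosity, 2 to 4 cm is intermediate, and over 4 cm is high. Anticipate trouble in both upper classes.
2. Dilute about 50-fold. Four passes reduce 50 mL to roughly 3 mL, so confirm that the system's dead volume is smaller than this.
3. Spike test aliquots with fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
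4. Use the flow rate optimized for washed cells. Begin with four passes, returning the outer output to the inlet and discarding the inner output.
5. Count sperm and beads at every pass. Calculate cumulative carryover as c1 × c2 × … × cn, where each c is that pass's measured fraction of large beads retained. Early values may approach one, so no single value represents the series.
6. Verify by imaging that the large beads have returned inward, and stop at the purity the assay requires. Dilute further or prewash specimens that never refocus.
7. Count residual leukocytes in both groups, and compare methylation only among fractions meeting the same purity limit.

That last check matters because the procedure rests on limited evidence from surrogate beads in one channel design. The resulting profile will include dead and immotile sperm, since the chip selects for neither viability nor motility.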